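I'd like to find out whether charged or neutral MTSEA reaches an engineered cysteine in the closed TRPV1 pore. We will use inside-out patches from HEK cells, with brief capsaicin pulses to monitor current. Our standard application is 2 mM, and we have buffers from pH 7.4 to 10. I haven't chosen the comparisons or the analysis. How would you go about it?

Whatever you choose, you'll be inferring supply from speed, starting with a very large supply. Outputs often level off well before their inputs do. In Yersinia, a reporter that dims when secretion is blocked overlooks partial inhibitors, probably because only a severe block triggers it.

Your rate could likewise overlook much of the charged MTSEA removed by raising pH, and you would mistakenly credit the neutral form.

At one TRPV1 site, modification at 2 mM is close to saturation, apparently limited by a slow conformational change. Losing nine tenths of the charged form slows it only about twofold, and increased thiolate reactivity need not accelerate it. Your site may differ, so run 2 and 0.1 mM at both pH 7.4 and 9.5, reading inhibition after washout. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), using each final solution's measured pH. Then plot τ against 1/C for each form, letting the intercept float. Prefer the form that gives a single rising line, and check the order of the points, since the most dilute can dominate the fit.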